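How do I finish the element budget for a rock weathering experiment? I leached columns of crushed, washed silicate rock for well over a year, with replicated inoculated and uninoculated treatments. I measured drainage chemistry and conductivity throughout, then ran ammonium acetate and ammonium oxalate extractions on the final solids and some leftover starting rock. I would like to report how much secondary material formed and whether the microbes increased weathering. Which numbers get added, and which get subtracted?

The most important choice is the reference: use your uninoculated columns, leached for the same time. Starting rock can yield more to both reagents than weathered rock does, particularly if it is basalt, and washing does not prevent this. Subtracting it gives you secondary material gained minus initial extractability lost, which can fall below zero. Skipping the subtraction overstates secondary material, because the reagents also attack primary phases.

1. Make sure all solids received the same extraction. Compute moles as (extract molarity − reagent blank molarity) × litres of extract × column dry mass / subsample dry mass.

2. Tabulate starting and final values under "acetate-extractable" and "oxalate-extractable". Their difference is a net change in extractability, and a negative one does not rule out precipitation.

3. Calculate inoculated minus uninoculated means, with uncertainty from the replicate columns. This is a relative microbial effect and cannot give absolute secondary formation.

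4. Give minimum element release separately, as cumulative drainage export − inputs + any biomass uptake. Keep the extraction difference out of it. Extractable pools can be around an order of magnitude larger, so a modest background shift could cancel everything you saw dissolve.

5. Plot conductivity against time. An early pulse is consistent with highly reactive material being used up. Solids collected after it might make a better baseline, though that is untested and would miss early precipitates.

6. Before claiming new phases, inspect grain surfaces and compare extract element ratios with those of the primary minerals and any glass. Supersaturated drainage is not enough. Without independent support, call secondary formation unresolved and present final pools as upper bounds on the secondary material these reagents recover.

Fresh faces, microfractures and clinging fines from crushing are the likely cause, but that is an inference, and there is no correction factor you can borrow.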